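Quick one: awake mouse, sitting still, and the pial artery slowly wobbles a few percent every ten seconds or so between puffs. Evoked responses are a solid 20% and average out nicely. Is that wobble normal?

Yes, that sounds like ordinary vasomotion. Arterial smooth muscle contracts and relaxes spontaneously at around 0.1 Hz, partly entrained by ongoing neural activity, and a few percent is typical in an awake mouse. Small fidgets and bouts of whisking add dilations of their own, even when the animal looks still.

With 20% responses that average cleanly, you can carry on as you are. If your puffs come at a fixed interval, jitter it by several seconds so the oscillation can't lock to the stimulus. Leave roughly 30 seconds between brief puffs, and normalise to about ten seconds of baseline so that you cover a full cycle. I wouldn't filter the wobble out, because it overlaps in frequency with the evoked response and you would distort both.

It is worth saving five minutes of stimulus-free recording per mouse. Averaging that around pretend puff times gives you a noise floor, and you'll have the data if anyone asks whether vasomotion differs between groups.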